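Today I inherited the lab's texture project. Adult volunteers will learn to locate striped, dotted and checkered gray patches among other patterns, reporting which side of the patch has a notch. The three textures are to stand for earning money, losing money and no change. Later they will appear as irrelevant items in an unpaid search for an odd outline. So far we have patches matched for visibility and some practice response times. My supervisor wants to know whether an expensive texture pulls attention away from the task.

My first instinct is to make missed loss targets especially expensive so that everyone keeps trying. But what would that teach? The incentive to attend is the average payoff when right minus the average payoff when wrong. Paying 5¢ to escape a 15¢ fine is a 10¢ benefit. I would have built a second rewarded texture.

So wrong and late answers must be worth nothing, whatever the texture. A right answer to the costly one will deduct 10¢ four times in five and add 10¢ the remaining time. The profitable texture gets the mirror image, and the neutral one always yields zero. Attending to the costly texture now loses 6¢ on average.

With colors, people mostly carry on answering even though skipping would pay better. I don't know that textures behave identically, so I'll track pilot accuracy and timeouts by texture and block. I'll begin with 600 trials, $10 in credit and an 800 ms limit, lengthening it if needed. Assignments will be counterbalanced, and instructions will mention only that the balance can rise or fall.

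Even a modest accuracy gap means less practice at selecting the costly patch. I'll keep three counters of right answers and let the lowest determine the next target, settling ties by chance.

The outline search needs displays containing each trained texture, plus displays containing none. Neutral is my reference, since it shares their history as targets. I'll first check that the profitable texture slows people, then compare profitable with costly, then use a Bayes factor for costly against neutral. With effects perhaps only 10 to 20 ms, I want well over 45 people.

Could they be recognizing the patch and sitting out? I'll ask why their balance changed, label any reference to texture as awareness, and test whether that interacts with distractor type. Sitting out predicts capture, especially among the aware. Seeing neither would make it less plausible, though still possible, and would leave suppression unresolved.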